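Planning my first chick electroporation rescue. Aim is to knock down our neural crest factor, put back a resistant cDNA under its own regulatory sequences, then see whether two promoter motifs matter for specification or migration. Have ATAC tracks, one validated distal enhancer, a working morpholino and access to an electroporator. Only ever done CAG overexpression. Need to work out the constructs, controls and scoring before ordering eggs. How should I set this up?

Co-electroporate the morpholino and rescue plasmid at HH4, and establish that the intact construct rescues before testing mutants. I'm assuming cranial crest, where ex ovo culture covers both stages.

1. Build the enhancer plus native promoter driving resistant cDNA, followed by IRES or 2A and a red reporter. Remove the morpholino's UTR target or recode its coding target. For a splice blocker, cDNA is normally already resistant. Use your ATAC peak to set the promoter boundaries, and avoid a heterologous minimal promoter, since your motifs need their own context.

2. Make each single mutant and the double, preserving spacing. Check first that the intact construct comes on in crest as early as the endogenous gene. If it's late, add candidate ATAC elements.

3. Start with your validated dose of fluorescein morpholino, typically 0.5 to 1 mM, and about five 50 ms pulses at 5 to 6 V. Treat one side and culture on filter paper rings. Titrate rescue plasmid at 0.5, 1 and 2 µg/µl and use the lowest dose that rescues both specification and migration well, because excess copies can hide motif effects.

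4. In every session, include control morpholino, knockdown plus empty vector, and intact rescue. Test the rescue plasmid alone once for overexpression effects. Keep total DNA constant and add a CAG marker in a third colour, since a silent mutant otherwise resembles failed delivery.

5. Score specification at HH8 to HH9 with FoxD3 or Sox10, avoiding your target itself. Score migration at HH11 to HH12 with HNK-1 or Sox10, measuring distance and cell number separately, relative to the untreated side.

6. Aim for 10 to 15 well-electroporated embryos per condition and stage over three sessions, scored blind. Order about twice that many eggs, and budget a practice session.

Fewer specified cells will also look like poor migration, so claim a migration role only if specification is intact or the defect persists with later knockdown, around HH8. A barely sufficient construct can also exaggerate a motif's role, so if one mutation abolishes both processes and your enhancer is tightly trimmed, retest with more native flank. Whether that matters in chick is uncertain. If the native construct won't rescue, try low-dose CAG cDNA. Rescue there points to missing regulatory sequence or insufficient expression.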